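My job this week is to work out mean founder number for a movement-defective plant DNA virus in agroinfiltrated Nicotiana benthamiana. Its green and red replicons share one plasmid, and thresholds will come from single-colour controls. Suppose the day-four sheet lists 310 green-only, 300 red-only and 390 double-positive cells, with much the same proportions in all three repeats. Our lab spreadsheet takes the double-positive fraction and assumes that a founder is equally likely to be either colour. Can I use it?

The spreadsheet would mislead me if one colour supplied most of the founders. That can happen with two replicons on one plasmid, and it lowers the double-positive fraction enough to make the bottleneck look tighter than it is. The sign would be a clear difference between the two single-colour counts.

Here those counts are 310 and 300, and the other repeats agree. The colours are contributing about equally, so the spreadsheet's assumption fits these leaves. Being on the same plasmid is no reason in itself to reject it.

I divide the double-positive count by all fluorescent cells to get f = 390/1,000 = 0.39. The equal-share formula is λ = 4 artanh(f), which gives about 1.65 founders per cell. That mean includes exposed cells that happen to get no founder. It rests on the usual model of independent Poisson founders with no spread between cells, so I will describe it as a model estimate.

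I'll run each repeat through the spreadsheet as it stands and report about 1.65, together with the variation between repeats.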